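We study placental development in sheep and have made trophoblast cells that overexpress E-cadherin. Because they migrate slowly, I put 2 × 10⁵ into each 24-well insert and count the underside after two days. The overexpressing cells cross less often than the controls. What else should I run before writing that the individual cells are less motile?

Seed about 2 × 10⁴ per insert and fix early, despite their slowness. On a crowded membrane, stickier cells can hold each other on top, even reversing the apparent effect. Keep your dense condition alongside, and pilot both lines at 4, 8 and 16 hours, below their doubling time. Take the earliest countable time when both sparse cultures remain mostly single before swabbing, and count whole membranes. Compare overexpressor-to-control ratios at matched times, since reversal is only a possibility here. If they differ, report both and use the sparse ratio for individual motility.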